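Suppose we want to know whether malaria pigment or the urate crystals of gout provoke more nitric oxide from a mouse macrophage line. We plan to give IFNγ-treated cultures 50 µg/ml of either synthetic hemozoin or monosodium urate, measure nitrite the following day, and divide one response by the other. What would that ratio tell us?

Each reading comes from cells meeting one particular preparation. In a mouse macrophage line, though perhaps not every line, nanocrystals from poorly controlled synthesis stimulate more than an equal mass of parasite-sized synthetic hemozoin. Mass alone therefore does not fix the numerator.

Define each response as nitrite above the IFNγ-only control. Let U be the response to urate, assuming it is measurable. Let B, V and N be the responses to our batch, verified parasite-sized crystals and natural pigment, all at equal heme doses. We planned to measure B/U, but our question concerns N/U:

N/U = (B/U) × (V/B) × (N/V).

The simple ratio works only if the last two factors multiply to one. Nanocrystals can push V/B below one. Yet the product, N/B, can exceed one, because natural pigment can outperform acid-precipitated hemozoin whose size is unknown. No fixed discount follows, so both factors need measuring.

Obtaining V requires slow, stirred acidification and electron microscopy confirming 0.8–1.0 µm crystals. Obtaining N requires natural pigment. We therefore add both materials to the plate and rank pigment against urate using N/U.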